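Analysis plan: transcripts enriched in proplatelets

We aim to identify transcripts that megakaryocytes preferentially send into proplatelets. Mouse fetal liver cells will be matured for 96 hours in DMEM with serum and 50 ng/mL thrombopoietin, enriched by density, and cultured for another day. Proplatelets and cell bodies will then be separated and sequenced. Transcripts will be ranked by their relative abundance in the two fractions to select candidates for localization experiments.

The ranking depends on collecting enough proplatelet RNA, since sparse input loses rare transcripts and magnifies contamination from cell bodies. Continuing in serum by default could limit that material. At least some fetal liver cultures contain more proplatelet-forming megakaryocytes after a day without serum, although the result is inconsistent between laboratories.

We will therefore fix the final medium before sequencing. Three independent preparations will each be halved directly after enrichment and cultured with or without serum, at matched density and thrombopoietin. At 24 hours, we will record proplatelet-bearing and total live megakaryocytes. Serum withdrawal will pass only if both the number and percentage bearing proplatelets increase with acceptable viability. Percentage alone is insufficient, because dying round cells would raise it while shedding debris into the harvest.

For each transcript, enrichment will be the log2 ratio of normalized abundance in proplatelets to that in cell bodies from the same culture. Media will not be mixed within the analysis, as serum can itself alter expression.

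If withdrawal passes, all libraries will come from cultures finished without serum. Otherwise, all will come from our existing medium.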